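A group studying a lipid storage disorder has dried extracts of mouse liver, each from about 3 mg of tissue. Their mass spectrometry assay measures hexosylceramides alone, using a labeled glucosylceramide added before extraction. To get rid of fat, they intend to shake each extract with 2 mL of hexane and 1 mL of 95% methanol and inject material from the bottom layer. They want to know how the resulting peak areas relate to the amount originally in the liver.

Let a sample contain an amount A of one lipid. After mixing and settling, an amount M lies in methanol and an amount H lies in hexane, so A = M + H. Define the retained share as f = M/(M + H).

If K is the concentration in hexane divided by that in methanol, and r is the corresponding ratio of layer volumes, then H/M = Kr. It follows that f = 1/(1 + Kr).

The peak area is proportional to fA. A standard added in amount S, with the same partitioning and response, gives an area proportional to fS. Dividing cancels f, which leaves A = S × (analyte area/standard area). Sensitivity still depends on f, because division cannot recover a peak that has sunk into the noise.

The question is therefore whether 5% water makes f small. For free ceramides, water does lower it sharply. In a 2:1 partition, they lose roughly a quarter of their signal at 2% water and over half at 5%, compared with anhydrous methanol, without an evident chain-length trend. An assay that included them should start at 2%, which is enough to clear most triglycerides and cholesteryl esters.

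This assay measures only hexosylceramides. Despite the similar name, their sugar head group keeps them mainly in methanol throughout this range. Their K stays small, and the planned 95% methanol is appropriate.

The group should add the two solvents as intended, vortex for three 30-second periods, and spin for five minutes. They should then remove the hexane, evaporate the bottom layer under nitrogen at 30°C, and redissolve it at less dilution than crude extract would need. The area ratio gives A, and dividing by tissue mass gives the liver content.

Because fat loads differ among tissues, they should confirm fat removal and standard tracking by measuring both layers of pooled liver extract in triplicate.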